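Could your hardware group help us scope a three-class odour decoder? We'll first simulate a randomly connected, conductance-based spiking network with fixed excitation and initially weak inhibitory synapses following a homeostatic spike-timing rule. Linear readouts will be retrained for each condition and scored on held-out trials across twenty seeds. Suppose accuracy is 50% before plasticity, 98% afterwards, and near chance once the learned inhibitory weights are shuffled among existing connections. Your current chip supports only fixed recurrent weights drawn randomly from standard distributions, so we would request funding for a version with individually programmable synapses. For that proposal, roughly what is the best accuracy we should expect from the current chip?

The tempting estimate is somewhere between chance, 33%, and the initial 50%, because both networks without learned structure perform badly. That only follows if they represent the best random networks the chip can implement.

The initial network has deliberately weak inhibition, so it differs from the trained one in overall inhibitory strength as well as in individual weights. Its poor score may simply reflect runaway activity. The shuffle appears to fix this by preserving the weight distribution. However, a homeostatic rule matches each neuron's inhibition to its own excitation, and can produce a broad, skewed set of weights in doing so. Shuffling hands large weights to cells that do not need them and removes them from cells that do, potentially silencing some and saturating others. That can be much worse than giving every synapse a similar, moderate weight. The shuffle scoring below the untrained network fits that interpretation.

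A stale decoder is ruled out by retraining, and held-out trials across twenty seeds make overfitting or luck unlikely. Neither safeguard makes these two baselines competitive, though. The rule also never sees odour labels, and its main contribution may be a usable firing regime. Random networks in such a regime commonly support excellent linear decoding of three classes. Individual tuning could still matter if excitation varies greatly between neurons, but these comparisons do not establish that.

The proposed results therefore set no ceiling for the current chip. A reasonable expectation, with moderate confidence, is above 90% and possibly matching 98% once the random distribution is tuned. Before requesting funding, sweep the mean and spread of inhibitory weights within the chip's limits, including nearly uniform weights, select on validation trials, and quote the resulting test accuracy. Only a gap that survives that sweep would support programmable synapses.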